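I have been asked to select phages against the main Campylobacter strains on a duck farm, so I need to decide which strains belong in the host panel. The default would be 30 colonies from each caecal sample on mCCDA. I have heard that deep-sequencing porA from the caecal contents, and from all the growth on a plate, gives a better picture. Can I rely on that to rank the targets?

With colonies alone, I could aim the phages at a minority strain. In mixed chicken samples, dozens of picks often overlook abundant types, and the one type they return can represent only a fifth of direct reads.

Direct sequencing does detect those overlooked types, although amplification might skew the percentages somewhat. Sequencing the whole plate's growth also finds more types than picking, but its proportions can stray well away from the direct ones. So I will rank by direct reads and use the plate harvest to see what I can culture.

Ducks need not match chickens in how much picking misses. On about five samples I will sequence the contents, pick 30 colonies, and then harvest and sequence the remaining growth. Random picks should miss a type at 20% with probability 0.8^30, about one time in a thousand. Repeated misses of such types would disqualify colony counts as a ranking.

Phage testing still needs live hosts. I will freeze part of each harvest, choose targets from the direct reads, and screen for isolates matching each target before starting phage selection.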